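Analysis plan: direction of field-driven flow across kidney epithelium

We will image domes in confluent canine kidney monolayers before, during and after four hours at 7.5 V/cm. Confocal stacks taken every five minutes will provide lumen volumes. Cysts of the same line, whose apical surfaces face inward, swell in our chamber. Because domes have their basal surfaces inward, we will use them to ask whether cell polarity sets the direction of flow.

We will stall monolayer migration before drawing any inference from dome volume. Field-driven migration can deflate domes, probably through rim failure, and would falsely appear to confirm basal-to-apical transport.

LY294002 will be titrated around 25 µM on flat sheets to inhibit PI3K just enough to stop movement, since excess reverses it. Stencil-free cultures will receive an hour of pretreatment and continuous dosing. The four arms will cross field or sham with drug or vehicle.

An analyst blind to volume will define a stationary threshold from sham motion and apply it to the cells surrounding every dome. Only qualifying domes will enter the transport analysis, and migrating domes will be tabulated separately.

The primary contrast will be end-of-stimulation volume divided by baseline, in stalled, stimulated domes versus drug-treated shams. We expect inflation, which should fade with increasing local speed and with ion transport blockade. Deflation will count as outward transport only after motion and leakage are excluded.

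Inflation would support polarity independence provisionally, because domes and cysts differ geometrically and the inhibitor could influence transport.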